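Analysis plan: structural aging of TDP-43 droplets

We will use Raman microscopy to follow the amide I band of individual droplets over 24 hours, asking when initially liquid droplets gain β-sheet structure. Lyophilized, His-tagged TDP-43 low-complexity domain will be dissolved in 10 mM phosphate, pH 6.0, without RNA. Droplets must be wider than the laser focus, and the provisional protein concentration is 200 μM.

A single-droplet spectrum comes from whatever fills the focal volume, so a droplet smaller than the focus is averaged with its surroundings. Extra protein will not enlarge these droplets. In this preparation, 40 μM gives fusing droplets a few micrometers wide, whereas 100 μM gives submicrometer ones that do not fuse. At 200 μM, clear fusion is still absent and the sample is less cloudy. Starting there would leave our aging curve without a demonstrated liquid starting point.

We will therefore proceed as follows.

1. Prepare 40 μM protein, hold it for 5 min at 25 °C, and record a brightfield movie.
2. Accept the preparation if droplets exceed the focal spot and merge on contact. Turbidity alone will not qualify it.
3. If it looks clear or fails to fuse, image a more dilute sample before adding protein.
4. Collect spectra from accepted preparations, counting age from dissolution, and compare each amide I band shape with the earliest one.

The time course will start at 40 μM in place of the provisional 200 μM.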